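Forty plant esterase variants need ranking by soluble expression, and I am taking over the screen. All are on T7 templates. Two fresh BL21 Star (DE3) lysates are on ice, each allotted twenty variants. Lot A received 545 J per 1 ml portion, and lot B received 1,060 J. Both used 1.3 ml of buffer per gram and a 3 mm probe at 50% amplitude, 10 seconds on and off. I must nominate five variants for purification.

My shortlist could end up reflecting the extract more than the variants. Lot A sits at the optimum of about 540 J/ml, whereas B had nearly twice that and will probably be weaker. Freezing both directly, as is customary for this strain, would handicap twenty candidates.

Both lots will get 3 mM DTT and a cold spin (4°C, 12,000 × g, 10 minutes). A can then be flash-frozen. B needs run-off, so I will keep its supernatant at 37°C for sixty minutes, centrifuge it again, and freeze the cleared liquid, having saved a little untreated material.

How much activity returns is not well established. I will check by expressing the parent esterase in A, treated B and untreated B, in triplicate for 20 hours at 30°C.

Even a clear improvement would not make the lots interchangeable. If A stretches to all forty variants, I will use it alone. Otherwise, I will normalize to the parent within each lot and retest the leaders in a single extract before naming five.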